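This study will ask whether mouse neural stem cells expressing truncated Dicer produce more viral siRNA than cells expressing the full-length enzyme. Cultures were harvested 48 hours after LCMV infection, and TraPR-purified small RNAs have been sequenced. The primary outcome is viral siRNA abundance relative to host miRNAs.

We will tally terminal reads bearing a non-templated 5′ G separately, identifying them by local alignment with up to three soft-clipped bases included in length. These mostly 20-nt RNAs appear largely Dicer-independent, pass through TraPR, and have longer forms that inflate size-based counts. All other terminal reads will remain, since likely siRNAs are concentrated among them. The outcome will be 1,000,000 × remaining 21–23-nt viral reads ÷ host miRNA reads. Because exclusion is an unvalidated precaution, a sensitivity analysis will restore the G-bearing 21–23-nt reads.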